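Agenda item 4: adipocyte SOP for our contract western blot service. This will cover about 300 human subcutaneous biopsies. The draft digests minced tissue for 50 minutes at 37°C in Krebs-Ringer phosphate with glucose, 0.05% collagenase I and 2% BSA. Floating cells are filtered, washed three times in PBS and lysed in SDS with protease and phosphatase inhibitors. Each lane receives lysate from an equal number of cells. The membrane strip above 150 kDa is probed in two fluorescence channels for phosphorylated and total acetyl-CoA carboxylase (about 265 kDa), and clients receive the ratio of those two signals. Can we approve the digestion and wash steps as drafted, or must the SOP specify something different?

The test for these steps is whether they could shift the phosphorylated-to-total ACC ratio without any difference between biopsies. Albumin carryover is the most obvious candidate. Adipocytes contain little protein for their volume, and residue from a 2% BSA digest can survive washing, inflate a protein assay and distort migration near 66 kDa. Here, however, lanes are loaded by cell number, only the strip above 150 kDa is probed, and both signals come from the same band. Albumin has no convincing route into the reported number, so extra washes would mainly cost fragile cells.

Proteolysis is the next candidate, because crude collagenase contains other proteases and ACC is a large target. But ACC is cytosolic and shielded while cells remain intact. Three washes dilute the enzyme heavily, and SDS with inhibitors deals with the remainder. Modest loss of full-length protein would also reduce both channels together. The same cancellation covers counting errors and incomplete transfer at 265 kDa.

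The strongest objection is that phosphorylation can change in living cells during isolation, since ACC responds to energy stress through AMPK. The draft already supplies glucose and provides albumin to bind released fatty acids, and its collagenase concentration and digestion time are ordinary. Routine flotation washes in PBS are short by comparison, and phosphatases are inhibited at lysis. The result describes isolated adipocytes prepared in a uniform way, which is what an adipocyte service can reasonably offer. Freezing whole tissue would bring in stromal and vascular ACC, while adding phosphatase inhibitors to the live digest would itself perturb the ratio.

Approve the digestion and wash steps as drafted. I am confident that they suit this same-band ACC ratio with loading by cell number, and the SOP needs no amendment on this item.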